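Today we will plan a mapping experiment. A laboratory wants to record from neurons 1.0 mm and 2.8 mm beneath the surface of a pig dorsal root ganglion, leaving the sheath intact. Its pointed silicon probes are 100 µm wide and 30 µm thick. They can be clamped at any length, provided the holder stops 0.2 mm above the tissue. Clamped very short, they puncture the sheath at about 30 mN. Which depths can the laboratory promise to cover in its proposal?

Reaching deeper means exposing more shank, and all that length must survive the moment of puncture. So we need the buckling load, P = π²EI/(KL)². E is 169 GPa for silicon, L is exposed length, and I is wt³/12 for width w and thickness t.

Your most consequential choice is K. You may want to say that the point digs in and stays put, making K = 0.7. But picture pressing a needle against a loose grape. The point skids, or it catches and the grape rolls. A ganglion can do either, differently on each attempt. We therefore start from a free tip, K = 2, and lose about a factor of eight in capacity.

First, establish the penetration force F. Our 30 mN is usable because the short probes could withstand even the difficult entries.

Second, test each length. The deep target needs 3 mm. Pinning predicts 85 mN, nearly three times what we need, but K = 2 gives only 10 mN. Expect frequent buckling. The shallow target needs 1.2 mm, for which K = 2 gives 65 mN.

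Third, allow separately for force scatter and manufacturing tolerance. The shallow configuration has roughly a twofold margin, so it is reasonable to propose.

Fourth, redesign for the deep target using t = [12F(KL)²/(π²Ew)]^(1/3). You get about 43 µm. Thicker probes need more force, so remeasure, recalculate and then add margin. If that section causes too much injury, consider a rib or a stiffer material, still with K = 2.

Finally, film repeated insertions into fresh ganglia at realistic angles while logging force. Flat, anchored gel can conceal the problem. A sudden force drop marks puncture, and bowing without one marks buckling. Compare failure loads against K = 0.7, 1 and 2. Do this before promising either depth, because the evidence is modest, the mechanism is partly inferred, and the effect of breathing is unmeasured.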